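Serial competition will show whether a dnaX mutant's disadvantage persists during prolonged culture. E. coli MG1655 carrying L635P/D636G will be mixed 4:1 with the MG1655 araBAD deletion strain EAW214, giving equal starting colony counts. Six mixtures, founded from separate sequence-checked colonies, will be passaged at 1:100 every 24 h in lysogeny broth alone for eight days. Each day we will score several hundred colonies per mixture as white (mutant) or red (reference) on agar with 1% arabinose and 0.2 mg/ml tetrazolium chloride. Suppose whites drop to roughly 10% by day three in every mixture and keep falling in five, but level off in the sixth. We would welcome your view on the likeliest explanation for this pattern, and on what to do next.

A fall from 50% to 10% white is a ninefold change in odds over about 20 generations, or roughly twofold per day. The araBAD deletion could contribute, but without added arabinose its effect should be a percent or so per generation at most, against the roughly 11% observed. A marker shared by all six mixtures also cannot explain one exception, and a deletion cannot revert to give white colonies.

If the conclusion proved wrong despite good controls, the likeliest faulty step would be equating white with the original mutant. Colour reports only arabinose use, and routine founder sequencing misses both minority cells and changes outside dnaX. A suppressed mutant, a revertant and a stray wild-type cell would all score white, so the plateau could be mistaken for the allele becoming harmless.

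The timing helps locate that change. A variant restored to reference fitness gains only about 350-fold on the original mutant in eight days, too little for a single cell arising during passage to become visible. A flat plateau at several percent therefore suggests a subpopulation already present in the starter culture. A later mutation would need a much larger advantage and should make whites rebound. Restoring both codons is improbable, whereas suppression or a change at one codon is more accessible. Wild-type contamination remains a credible alternative.

The likeliest reading is a persistent dnaX disadvantage, with a fitter white lineage, probably carrying an early compensatory mutation, in the sixth mixture. Freeze that population, confirm the plateau with larger counts, and sequence dnaX in several late white colonies. Fully wild-type sequence would point to contamination or carryover. If the substitutions remain, sequence the genomes against the founder and compete the isolates against fresh EAW214, alongside the original mutant and unedited MG1655. Rebuilding a candidate mutation in both dnaX backgrounds would then distinguish specific suppression from general adaptation to broth.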